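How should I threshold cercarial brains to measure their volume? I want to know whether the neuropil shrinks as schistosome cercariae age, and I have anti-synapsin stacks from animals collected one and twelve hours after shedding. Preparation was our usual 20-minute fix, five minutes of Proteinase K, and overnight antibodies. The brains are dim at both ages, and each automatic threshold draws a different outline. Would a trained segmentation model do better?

Best answer: Redo the staining before segmenting. Proteinase K impairs synapsin labeling, probably by destroying the epitope, so any model would outline only the signal that survived. Fix new cercariae of both ages in 4% formaldehyde for 2 hours, rinse, and give them 20 minutes in 1% SDS in PBS, leaving the enzyme out entirely. Then rinse, block and stain. Measure volumes once you see a distinct neuropil surrounded by DAPI-stained nuclei. The evidence for this loss is qualitative, so there is no correction factor, but a digested aliquot stained alongside will show how it affects your outlines.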